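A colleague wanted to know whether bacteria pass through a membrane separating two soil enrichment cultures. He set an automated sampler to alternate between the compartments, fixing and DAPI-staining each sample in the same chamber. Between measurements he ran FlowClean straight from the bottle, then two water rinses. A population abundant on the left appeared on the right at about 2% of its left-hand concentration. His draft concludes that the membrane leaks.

These data cannot establish a leak, because the sampler could supply that 2%. Undiluted FlowClean leaves nearly as many cells behind as water does. Like a 10% solution, it can also deform the DAPI patterns used to identify populations. He should repeat the run with 10 mL FlowClean in 990 mL ultrapure water, washing the entire path and rinsing twice. Even this 1% wash leaves around 1–4% carryover. That range rests on few organisms, so he should measure his own blanks and look for the population in right-hand samples stained separately by hand.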